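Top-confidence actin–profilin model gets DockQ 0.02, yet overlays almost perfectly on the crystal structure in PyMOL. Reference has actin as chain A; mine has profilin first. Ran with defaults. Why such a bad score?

Almost certainly the chains are mismatched, so DockQ is comparing your profilin with the reference actin. The original DockQ script pairs chains by their order unless told otherwise, whereas PyMOL's align finds matching sequences regardless of their labels.

In DockQ v2, assuming your model has profilin as A and actin as B, and the reference has actin as A and profilin as B, run `DockQ model.pdb native.pdb --mapping BA:AB`. Model chains go before the colon and reference chains after it. Check the actual IDs, since profilin is chain P in some entries. With the older script, relabel and reorder your model's chains to match the reference, then rerun. A near-perfect overlay of both proteins should score around 0.8 or higher.

Version 2 normally finds the mapping automatically, so if you already use it, or the score stays low, check these in order:

- Residue numbering may differ. Older versions need equivalent residues numbered consistently, and actin's processed N-terminus and missing loops often cause offsets. Use the bundled fix_numbering.pl script or upgrade to v2, which aligns the sequences.
- The reference may contain the wrong pair of molecules. If there are several copies, or the biological partner is a symmetry mate, save just the actin and profilin that form the real interface and score against those.
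- The overlay may be flattering. Actin is much larger, and PyMOL's outlier rejection can discard profilin entirely while reporting an excellent RMSD. Align on actin alone, then measure profilin's RMSD with rms_cur on matched atoms, without refitting.

The quickest way to separate these is to read the chain assignments and lengths in the DockQ output. Actin should have about 375 residues and profilin about 125 to 140. If those match and profilin really sits in the right place, a near-zero Fnat points to numbering. If you are scoring a batch, apply the fix to every model, as their scores will be affected too.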